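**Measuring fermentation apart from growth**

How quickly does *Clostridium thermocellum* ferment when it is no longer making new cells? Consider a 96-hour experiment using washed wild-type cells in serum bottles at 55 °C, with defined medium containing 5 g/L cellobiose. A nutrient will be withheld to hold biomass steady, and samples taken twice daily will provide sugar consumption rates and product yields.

Withholding nitrogen seems natural, but fermentation then ceases after about a day, leaving roughly half the cellobiose. Most of this experiment would describe starvation. Restricting sulfur stops growth while fermentation continues, and is the recommended choice, though that advice does not come from a matched comparison.

Retain urea, leave out sodium sulfate and lower cysteine tenfold to 0.01 g/L. Add no sulfide, and deoxygenate thoroughly, since cysteine is also the reductant. Wash growing cells anaerobically and inoculate at OD600 0.6 to 0.7, with complete-medium and sugar-free controls. Allow about one doubling, then start timing at the plateau.

The cells release glucose, so measure it and calculate, in moles:

Fermented cellobiose = cellobiose consumed − ½ × glucose released

Use this quantity for all rates and yields. Measure lactate too, as it becomes a major product beside ethanol and acetate. Fermentation still declines quickly at 55 °C and more gently at 45 to 50 °C. Report each twelve-hour interval separately, and identify the cells as sulfur-limited.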